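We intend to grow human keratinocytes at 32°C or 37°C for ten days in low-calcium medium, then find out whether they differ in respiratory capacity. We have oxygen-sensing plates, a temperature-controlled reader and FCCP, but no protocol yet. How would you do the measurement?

You'll be choosing test conditions for two differently adapted populations, and borrowing one's conditions can undersell the other. In cell fusion assays, a shortened receptor performs misleadingly poorly on the intact receptor's schedule, probably because it assembles slowly. Here the borrowed condition would be 37°C, and you might overlook extra capacity in the cooler culture.

Mouse adipocytes adapted to 31°C keep their basal increase at 37°C, but their higher FCCP maximum can vanish, for unknown reasons. Equal warm maxima therefore don't prove equal capacity. Keratinocytes may behave differently, so check by measuring both cultures at both 32°C and 37°C. Calibrate the sensors at each temperature, titrate FCCP in each condition, and normalize to DNA. If warming masks a gain, the cooled cells' lead at 32°C should narrow or disappear at 37°C.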